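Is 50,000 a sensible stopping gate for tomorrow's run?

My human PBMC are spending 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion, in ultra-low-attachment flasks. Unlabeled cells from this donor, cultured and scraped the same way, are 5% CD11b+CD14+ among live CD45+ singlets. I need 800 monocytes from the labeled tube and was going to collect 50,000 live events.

Best answer: Collect about 320,000 live events, calculated as 800 / (0.05 baseline × 0.05 planning factor). Overnight perfluorocarbon labeling can leave monocytes at only 5–12% of their unlabeled frequency, even with your flasks and scraping, so 50,000 events might contain just 125–300. Good viability will not reveal this. Check monocyte recovery separately by comparing absolute yields from labeled and unlabeled flasks, because if cells are missing, the remainder may be unrepresentative. The factor rests on limited evidence, so refine it with paired cultures from several donors.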